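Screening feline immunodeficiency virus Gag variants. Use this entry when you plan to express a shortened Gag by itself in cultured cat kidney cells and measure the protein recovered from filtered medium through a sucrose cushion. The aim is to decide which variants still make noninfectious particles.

1. Include intact Gag and empty vector as references.
2. Fix producer cells at 48 hours in 2.5% glutaraldehyde for thin-section electron microscopy, because bands cannot show shape. HIV-1 Gag lacking the capsid N-terminal domain pellets from HEK293T medium despite grossly abnormal assembly. Feline variants need checking individually.
3. Repeat if intact Gag lacks spheres, since the control has failed.
4. Image pellets before declaring particles absent, because sections can miss released material.
5. Score a band with only membrane patches as abnormal assembly. Pass variants showing spherical buds and free particles.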